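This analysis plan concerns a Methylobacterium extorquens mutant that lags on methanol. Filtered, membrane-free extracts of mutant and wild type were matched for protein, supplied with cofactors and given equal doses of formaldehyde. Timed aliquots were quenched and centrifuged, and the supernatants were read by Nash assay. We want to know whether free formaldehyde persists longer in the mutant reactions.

A supernatant represents the whole dissolved pool when no membrane divides the sample. With intact cells, high external formaldehyde can reflect either buildup or leakage, so pellet lysates and viability counts are needed. These reactions use membrane-free extracts, which leaves no separate internal pool to measure.

We will therefore use the Nash readings directly. We will subtract extract blanks, convert absorbance using fresh standards in quenched reaction buffer, and plot concentration against time. We will then compare initial disappearance rates per milligram of protein across independent extract preparations.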